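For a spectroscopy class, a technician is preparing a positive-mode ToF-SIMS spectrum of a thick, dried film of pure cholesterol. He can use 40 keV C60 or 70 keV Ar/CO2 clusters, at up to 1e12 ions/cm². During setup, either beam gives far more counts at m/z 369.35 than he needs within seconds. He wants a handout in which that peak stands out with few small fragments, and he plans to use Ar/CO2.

**Question 1. When can choosing a beam for its gentleness give a poor result?**

It can do so when counts are scarce and the dose is fixed, as in single-pass, positive-mode imaging of dried brain. Each pixel then depends on how much cholesterol the impacts eject and ionise. Ar/CO2 supplies less m/z 369 there than C60 and can barely show grey matter, for which water clusters are the better starting point.

**Question 2. Does the technician face that difficulty?

He does not, because both beams already supply more signal than he needs. Extra counts would add nothing to the handout. What matters is the size of the cholesterol peak relative to the small fragments, so low fragmentation is the right basis for his choice.

**Question 3. What should he do next?**

He should use Ar/CO2 as intended. He can calibrate the mass scale, move to a fresh patch of film, make sure that the main peak is not saturating the detector, and record the spectrum. The caption should state the beam, energy, polarity and dose.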